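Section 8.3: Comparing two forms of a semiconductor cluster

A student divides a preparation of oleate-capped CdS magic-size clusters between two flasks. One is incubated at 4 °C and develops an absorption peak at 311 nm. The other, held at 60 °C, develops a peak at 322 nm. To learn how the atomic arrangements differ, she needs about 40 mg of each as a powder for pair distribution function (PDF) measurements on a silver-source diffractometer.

Isolating the existing material is tempting, but purification can convert part of an oleate sample into conventional quantum dots. The PDF then describes particles that seem too large and too ordered.

The student should instead begin again, preparing the cadmium precursor with phenylacetic acid and stopping the heating before dots nucleate. After incubation, she should remove free ligand with as few washes as possible and dry rapidly under vacuum. The advantage of phenylacetate is unexplained and has not been seen uniformly across laboratories. Anyone using it should therefore verify that each wash, and drying, leaves the peak unmoved and adds no absorption at longer wavelengths.

Each powder also needs its own temperature plan, covering drying, storage and the scan. The solid 322 nm isomer can change to the 311 nm isomer at 15 °C, and the reverse can occur at 50 °C. Refrigerating both may thus erase the difference under study. Time the conversion, measure well within that interval, and repeat the absorption spectra afterward. Sound samples lose their sharp correlations by 10–20 Å and differ chiefly at 5–17 Å.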